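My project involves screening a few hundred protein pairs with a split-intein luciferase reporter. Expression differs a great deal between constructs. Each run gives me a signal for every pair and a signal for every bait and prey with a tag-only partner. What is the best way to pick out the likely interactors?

Most people would divide the pair signal, S, by the product of the tag-only signals, B × P. However, background can rise much more slowly than that product, so division overcorrects and may barely improve the ranking. Include dozens of presumed non-interacting pairs in the same run, covering your full range of B × P. Using only those pairs, fit **log S = α + β·log(B × P)**. Then subtract the line's prediction from each candidate's log S. The pairs farthest above the line are your best prospects.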